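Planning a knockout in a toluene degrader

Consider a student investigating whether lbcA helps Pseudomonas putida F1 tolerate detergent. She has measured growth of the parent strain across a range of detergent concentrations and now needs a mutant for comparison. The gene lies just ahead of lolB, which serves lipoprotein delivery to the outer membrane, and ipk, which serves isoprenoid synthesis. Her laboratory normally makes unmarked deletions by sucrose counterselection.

Allele design begins with the downstream genes and the history of the locus in relatives. Here both neighbors are essential. Preserving the reading frame does not ensure their expression, because a coding region may also contain promoters or affect transcript stability. When expression falls too low, mutants die and a dispensable gene appears essential.

In P. aeruginosa, the known route past failed in-frame deletion at this locus is a gentamicin cassette running with the operon. Such precedent should outweigh laboratory custom, although it concerns one strain and the proposed rescue by the cassette's promoter remains untested.

The student should proceed as follows.

1. Replace lbcA with aacC1 and its promoter, directed toward lolB. Avoid terminators, including those in omega interposons.
2. Retain lolB's ribosome-binding site and start codon, including any overlap.
3. Counterselect in the presence of gentamicin, then verify loss of the backbone and every intact lbcA copy.
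4. Leave the marker in, since excision removes its promoter.

Finally, she should compare downstream transcript levels with the parent's and require that lbcA alone complement any detergent sensitivity.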